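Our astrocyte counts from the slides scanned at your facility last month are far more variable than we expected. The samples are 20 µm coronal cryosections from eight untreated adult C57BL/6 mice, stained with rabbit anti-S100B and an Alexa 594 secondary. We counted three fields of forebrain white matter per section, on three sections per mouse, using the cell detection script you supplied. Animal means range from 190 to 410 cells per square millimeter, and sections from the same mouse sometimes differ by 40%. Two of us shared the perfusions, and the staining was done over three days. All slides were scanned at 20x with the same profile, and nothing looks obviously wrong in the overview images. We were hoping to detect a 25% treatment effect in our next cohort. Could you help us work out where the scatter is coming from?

My best bet is that the script is counting a variable number of oligodendrocytes. Many express S100B in white matter, so small shifts in brightness move them across the threshold. The causes I'd consider, in order, are these:

- Oligodendrocytes are being included. Look for detections on rows of small, round cells, and co-stain spare sections for SOX10. Counting only SOX10-negative cells fixes this.
- Three fields sample too little, which could explain much of the 40% within mice. Outline one whole tract at matched bregma levels, ideally on five or six sections.
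- Field position varies. In the corpus callosum, S100B labels most midline astrocytes but can miss a third or more laterally. Plot counts against distance from the midline, add a non-rabbit GFAP antibody to the co-stain to see what you're missing, and analyze midline and lateral regions separately.
- Staining or fixation differs between batches. Plot density and intensity by staining day and perfuser. If they cluster, standardize post-fixation and stain everything together.
- Focus drifts within the 20 µm sections, which overviews hide. Check at full resolution and rescan with a short z-stack if needed.

Start by hand-counting, blind, the same fields from your highest and lowest mice. If the gap closes, our script needs retuning. If it persists, look to the co-stain and sampling. Should S100B remain troublesome, switch to nuclear SOX9 with SOX10 exclusion.

Your range suggests a coefficient of variation near 25%, so detecting a 25% effect at 80% power would take about 17 mice per group. At 15%, about seven would do. Either way, balance treatments across perfusers and staining days.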